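A physiologist might reasonably expect glucose and amino acids to sustain an isolated muscle. Yet mouse muscle stretched in such a buffer signals for growth without measurably increasing protein synthesis. Complete medium permits the increase, through an ingredient still unidentified.

Likewise, mouse B cells keep receiving their stimuli during brief serum withdrawal, but fewer switch to making IgE antibody, because serum supplies glucocorticoid hormones. Whatever the individual mechanisms, trimming a medium can quietly cap the output.

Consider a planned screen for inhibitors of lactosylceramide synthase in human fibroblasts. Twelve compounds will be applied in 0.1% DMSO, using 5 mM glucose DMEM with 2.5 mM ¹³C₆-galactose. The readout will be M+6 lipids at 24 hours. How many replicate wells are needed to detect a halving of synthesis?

Replication depends on the control signal, which here comes from a reduced medium. Galactose, like the muscle's amino acids, is the evident precursor, while glucose, like serum, provides less evident support. Lowering it reportedly cuts labeling substantially, probably because synthesis falls more than enrichment rises. The loss is unquantified, but controls near the detection limit would waste wells and obscure partial inhibition.

Settle the assay before counting replicates. Use 25 mM glucose with the same tracer. Add M+12, which represents over 70% of labeled lactosylceramide and GM3, and follow Gb3 through M+18. Sum the labeled forms of all three lipids in vehicle-treated pilot wells, then calculate replication from that mean and variance.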